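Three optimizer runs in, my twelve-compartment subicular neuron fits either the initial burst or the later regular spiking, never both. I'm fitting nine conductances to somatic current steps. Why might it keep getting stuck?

My best bet is that the model lacks a slow process to end bursting. Check for calcium-activated potassium current, M current or slow inactivation of the inward current driving the burst. Free their time constants and calcium removal (try 20 to 200 ms), since conductances alone can't fix wrong kinetics.

Next, suspect the error function. Pointwise voltage error punishes slightly mistimed spikes, so score burst spike count, intraburst intervals and late firing rate separately, scaled by experimental variability.

To distinguish these, run a multiobjective search seeded with both kinds of solution. If some fits achieve both, scoring or search was the problem. A persistent tradeoff points to the model. Widen any bounds the fits are hitting, and if kinetics don't help, free the coupling between soma and dendrites.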